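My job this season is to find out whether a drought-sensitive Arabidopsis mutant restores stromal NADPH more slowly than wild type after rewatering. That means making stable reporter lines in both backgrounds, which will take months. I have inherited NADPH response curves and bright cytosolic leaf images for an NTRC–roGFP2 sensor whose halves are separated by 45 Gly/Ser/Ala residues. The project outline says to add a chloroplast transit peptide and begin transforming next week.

Everything depends on the sensor reaching the stroma, and my inherited data never tested import. The 45-residue linker can keep this fusion from accumulating in chloroplasts, so I could spend months selecting useless lines. At 30 residues it gets in and senses NADPH equally well. I'll shorten it before considering other peptides or linker compositions.

My main construct will be the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, 30 Gly/Ser/Ala residues and roGFP2. Since the support is qualitative and limited to this sensor and two linkers, I'll first express both lengths transiently with the same peptide and image them against a chloroplast marker. Diffuse signal would suggest mistargeting, while darkness could also mean poor expression or degradation.

I'll transform with a version that localizes, responds to NADPH as a purified dimer and follows altered NADPH supply in cells. Its control gets the same linker and four active-site cysteine-to-serine changes. Before comparing recovery rates, I'll calibrate the 405/488 nm ratio by full reduction and oxidation in each genotype's chloroplasts and record time-matched untreated plants.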